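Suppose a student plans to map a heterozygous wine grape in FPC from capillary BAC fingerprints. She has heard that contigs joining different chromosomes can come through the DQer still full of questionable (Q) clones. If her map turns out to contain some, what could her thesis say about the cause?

A hurried discussion would blame repeats, presenting a possibility as a finding. Repeats or duplications may draw unrelated clones together. It is also possible that large contigs mixing two haplotypes gather Q clones whether chimeric or not, and contigs with marker conflicts tend to be large.

She can be firm about why the joins survive. The DQer merely retries at stricter cutoffs, and clones sharing many bands still pass. These grapevine chimeras arise in the initial build and first DQing steps, and most withstand rebuilding at 1e-60, so neither that rebuild nor an end-merge audit clears a contig. Her pre-merge build will show which of her own false joins came early.

Results vary among laboratories, so any claim that Q clones predict chimerism needs her own comparison. She should count anchor-confirmed chimeras among contigs with at least 20% Q clones and among low-Q contigs matched for size and anchor count.

The thesis should report those rates, offer both explanations for the Q clones as possibilities, and justify every split with markers or end sequences.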